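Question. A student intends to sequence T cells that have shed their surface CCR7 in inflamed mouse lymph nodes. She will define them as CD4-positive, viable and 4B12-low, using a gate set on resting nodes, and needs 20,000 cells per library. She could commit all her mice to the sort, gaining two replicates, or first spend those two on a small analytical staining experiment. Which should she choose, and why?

Model answer. She is defining a population by failure to bind a probe, with a threshold borrowed from a different environment. Such a definition captures both cells that lack the target and cells whose target is inaccessible. In microscopy, likewise, an antibody can stain a protein elsewhere in a cell yet miss it inside nuclear bodies, possibly through masking or poor penetration.

Inflamed nodes may hold more of the receptor's ligands. Cells carrying occupied CCR7 could then fall into her low gate, and their transcripts would be attributed to cells that had lost it. Extra replicates would share the contamination.

She should run the small experiment. Bound chemokine, especially CCL19, can block 4B12 binding to CCR7 that is still on the surface. Because results differ among laboratories, she needs to establish whether it does so in her model. She should divide cold inflamed and resting suspensions into mock-washed and acid-washed aliquots, starting with ice-cold 0.2 M acetic acid and 0.5 M NaCl for 15–60 seconds. She then neutralizes immediately, washes twice and stains. If stripping moves many cells out of the low gate, direct staining cannot define her population.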